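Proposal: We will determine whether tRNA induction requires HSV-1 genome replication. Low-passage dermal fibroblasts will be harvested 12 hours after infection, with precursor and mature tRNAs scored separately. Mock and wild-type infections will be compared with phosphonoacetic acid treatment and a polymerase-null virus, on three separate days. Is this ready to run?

Review: Your two interventions share a point of attack. When tests rest on one foundation, a flaw there tilts them all, and their agreement adds little. Evolutionary biologists meet this when alternative reconstructions of an ancestral protein all date a mutation too early, because each uses the same sparse set of sequences.

Your common foundation is the polymerase. Disabling it by either means reduces templates, and viral RNA falls with them. Both arms will lose tRNA induction, and you would report a requirement for replication.

That conclusion would be wrong: polymerase blocks abolish this response even though it can occur without replication, possibly because they leave too little viral RNA. Please add an ICP4-deficient mutant, which remains transcriptionally very active without replicating. Verify by qPCR that its genomes do not amplify, and confirm its tRNA response by a second method. Also budget for sequencing every arm, with spike-ins added before ribosomal depletion, and normalize viral reads to those spike-ins, since host shutoff distorts library-size normalization.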